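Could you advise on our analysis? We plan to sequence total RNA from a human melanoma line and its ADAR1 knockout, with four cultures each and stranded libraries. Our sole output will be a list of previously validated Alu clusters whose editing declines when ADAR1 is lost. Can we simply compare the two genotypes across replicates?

Removing one enzyme and reading its product can mislead when another makes the same thing. ADAR2 can preserve nearly half of clustered Alu editing, mostly intronic, after ADAR1 loss. Reports vary, so anyone judging false calls should check against a double knockout.

That mistake, however, requires a verdict on the surviving signal. Your clusters are already validated, and you ask only which decline without ADAR1. A single knockout measures exactly that, whatever sustains the remainder.

Go ahead with your two genotypes. Count G/(A+G) over identical regions in all eight libraries, set aside those with poor coverage, and list the reproducibly reduced clusters as ADAR1-dependent.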